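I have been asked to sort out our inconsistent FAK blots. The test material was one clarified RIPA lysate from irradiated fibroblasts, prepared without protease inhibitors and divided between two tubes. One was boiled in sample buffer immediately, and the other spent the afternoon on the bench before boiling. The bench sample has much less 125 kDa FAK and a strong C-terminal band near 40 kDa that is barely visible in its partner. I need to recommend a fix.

The usual diagnosis is breakdown, whose weakness is that opposing band changes alone do not prove it. Living cells with damaged DNA can make FRNK, a short C-terminal product of the FAK gene, while independently losing FAK. But my tubes came from one lysate, and their difference developed in detergent, after gene expression had stopped. Breakdown is therefore the right diagnosis.

I will add fresh protease inhibitors and EDTA, keep everything on ice, and boil promptly in sample buffer. Then I will check that samples handled this way match an immediately boiled aliquot.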